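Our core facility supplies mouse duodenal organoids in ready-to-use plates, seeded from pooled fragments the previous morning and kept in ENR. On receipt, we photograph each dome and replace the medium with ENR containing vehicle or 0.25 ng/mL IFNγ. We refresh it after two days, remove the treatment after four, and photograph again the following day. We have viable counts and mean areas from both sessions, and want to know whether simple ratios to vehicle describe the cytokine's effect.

Begin with what produces a final count. If a well receives F fragments, a fraction E establishes, and a fraction S of those survives, then the count is N = F × E × S.

With equal seeding, and using t for treated and v for vehicle, it follows that Nt/Nv = (Et/Ev) × (St/Sv).

This ratio describes the survival of established organoids only if Et/Ev is about one. That condition fails when IFNγ is added within minutes of mechanical disruption, because even 0.25 ng/mL lowers establishment in freshly injured tissue. The loss occurs only in treated wells, so division cannot cancel it. After 90 minutes of recovery, this dose no longer has that effect.

These plates were seeded the morning before treatment. Both groups therefore established for about a day in the same cytokine-free medium, and Et/Ev should differ from one only through plating variation. The ordinary ratios apply, and they are calculated as follows.

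1. Take each well's count on receipt as N0, which estimates F × E.
2. Calculate S = N/N0 for each well, which accounts for differences in starting number.
3. Divide mean treated S by mean vehicle S. A value near one indicates similar survival.
4. Calculate G = final mean area divided by initial mean area for each well.
5. Divide mean treated G by mean vehicle G. A value above one indicates greater enlargement under IFNγ. Read it beside the survival ratio, since only survivors contribute final areas.
6. Calculate both ratios separately for each independent preparation, and report their spread.

The exposure also stays within the usual working choice of four days, short of the five that can reduce stem cells. No correction for passaging injury is needed, and the existing photographs can be analyzed as intended.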